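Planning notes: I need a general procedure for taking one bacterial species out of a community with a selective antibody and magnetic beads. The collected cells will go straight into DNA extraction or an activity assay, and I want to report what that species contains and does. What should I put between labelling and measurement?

I can't take antibody selectivity as proof of a clean eluate. With L. acidophilus, other live species remain after ordinary column washing, and I would be reporting their properties as the target's. They probably cling to the target cells, though the beads, column or weak antibody binding could be responsible.

If I'm after cultured L. acidophilus at around a tenth of the community, I have a working recipe. I label with APC-conjugated S-layer antibody, wash, bind anti-APC particles, and wash in separation buffer at 13,000 × g for 5 minutes. Then comes the important addition: I take up the pellet in 0.25% (w/v) trypsin-EDTA and give it 15 minutes at 37 °C before loading. Carry-over drops, while fluorescence and capture survive.

Defined mixtures end up nearly pure, but faecal material stays mixed. I therefore need plating and 16S sequencing of the eluate as well as cytometry of both fractions.

For a rare, native or different target, or other reagents, I'll first split a labelled sample and treat only half. I'll keep the step if it improves purity without sacrificing recovery.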